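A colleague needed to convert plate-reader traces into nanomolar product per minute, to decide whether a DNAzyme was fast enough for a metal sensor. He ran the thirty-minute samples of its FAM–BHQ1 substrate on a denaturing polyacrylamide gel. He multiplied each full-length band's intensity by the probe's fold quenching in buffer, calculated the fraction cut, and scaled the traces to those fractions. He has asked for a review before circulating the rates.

The rates should wait, because the multiplier probably makes them much too low. Quenching measured in buffer need not survive denaturing electrophoresis. BHQ1 can lose most of its effect there, leaving uncut substrate over half as bright per mole as product. The suspected cause is chemical modification, although that has not been established.

The error passes directly into the rates. As arithmetic, applying a factor of ten where two is correct turns 50% cleavage into about 17%, making the DNAzyme seem three times slower.

He should run equal amounts of uncut and completely cut substrate under his gel conditions and scan them unstained. The background-subtracted ratio of cut to uncut signal is f. Each sample's fraction cleaved is then P/(P + f × S), using its product band P and substrate band S. That denominator should agree across equally loaded lanes.

Next, he should subtract an inactive-DNAzyme trace from each plate trace and scale the result to the corrected fraction at thirty minutes. Multiplying by the starting substrate concentration gives product concentration, whose initial slope is the rate he needs.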